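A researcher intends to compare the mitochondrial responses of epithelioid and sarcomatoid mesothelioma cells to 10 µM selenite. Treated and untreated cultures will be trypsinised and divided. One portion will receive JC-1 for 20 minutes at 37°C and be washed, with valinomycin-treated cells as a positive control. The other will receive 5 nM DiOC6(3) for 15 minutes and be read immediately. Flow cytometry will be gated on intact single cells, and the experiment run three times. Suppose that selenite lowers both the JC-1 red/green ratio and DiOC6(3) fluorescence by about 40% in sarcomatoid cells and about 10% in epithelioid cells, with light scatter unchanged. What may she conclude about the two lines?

Both dyes are lipophilic cations, so let's draw them crossing the plasma membrane and accumulating in negatively charged mitochondria. When the mitochondrial potential falls, we expect less DiOC6(3) per cell and a shift in JC-1 from red aggregates to green monomers.

Could DiOC6(3) be reporting other membranes? At hundreds of nanomolar and above, it stains the endoplasmic reticulum and other structures substantially. At 5 nM we are in the range where uptake is mainly mitochondrial and self-quenching is slight. Some sensitivity to plasma membrane potential remains, but for that to explain the result, it would have to produce a 40% loss and a matching fall in the JC-1 ratio. That ratio is less sensitive to overall loading, and valinomycin checks that it responds to depolarisation. Unchanged scatter also argues against cell shrinkage. Any constant non-mitochondrial background would tend to make us underestimate the fall.

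Next, the lines may differ in size, mitochondrial content or dye efflux. That would matter if we compared raw brightness, but we compare each line with its own untreated control. Such differences could shift the percentages somewhat, but are unlikely to create a fourfold contrast with both dyes under different staining protocols.

Finally, we gate on intact cells, so could the epithelioid line look resistant because its affected cells have already disintegrated? That would require extensive death, which should be obvious as floating cells, debris and a poor yield. Nothing described suggests it.

She may therefore conclude that 10 µM selenite lowers mitochondrial membrane potential considerably more in the sarcomatoid line than in the epithelioid line, among intact cells at this time point. We shouldn't read 40% less signal as 40% fewer millivolts, since the dyes respond nonlinearly. The result fits greater mitochondrial sensitivity in this sarcomatoid line, while showing that the depolarisation causes apoptosis would take separate evidence.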